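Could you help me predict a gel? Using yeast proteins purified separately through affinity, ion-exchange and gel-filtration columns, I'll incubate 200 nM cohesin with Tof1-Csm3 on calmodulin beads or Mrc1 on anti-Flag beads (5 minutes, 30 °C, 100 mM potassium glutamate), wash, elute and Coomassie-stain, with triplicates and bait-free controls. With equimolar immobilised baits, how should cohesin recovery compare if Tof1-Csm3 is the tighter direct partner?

With equal bait, I expect recovery to reflect how much cohesin binds and then survives washing. Five minutes at 200 nM should allow appreciable binding at ordinary association rates. Both baits could saturate and look alike, but that would require both to bind well below 200 nM and dissociate slowly, which seems unlikely for transient replisome contacts.

Could contaminating DNA bridge the proteins? They can bind DNA at this salt concentration, and bait-free beads wouldn't expose that. However, bridging enough cohesin to see by Coomassie would take appreciable carryover, and ion exchange followed by gel filtration should remove nearly all of it. I don't expect it to alter the ranking.

I also need to choose the right band. Tof1, Smc1 and Smc3 are all about 140 kDa, and Mrc1 migrates slowly for its size, so the upper gel may be crowded. Scc1 runs well below them and provides a cleaner comparison.

I predict more cohesin in the Tof1-Csm3 eluate, less with Mrc1, and little or none on either bait-free resin, probably at substoichiometric levels relative to bait. I would compare Scc1 after subtracting each resin's background and allowing for the molar amount of bait eluted.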